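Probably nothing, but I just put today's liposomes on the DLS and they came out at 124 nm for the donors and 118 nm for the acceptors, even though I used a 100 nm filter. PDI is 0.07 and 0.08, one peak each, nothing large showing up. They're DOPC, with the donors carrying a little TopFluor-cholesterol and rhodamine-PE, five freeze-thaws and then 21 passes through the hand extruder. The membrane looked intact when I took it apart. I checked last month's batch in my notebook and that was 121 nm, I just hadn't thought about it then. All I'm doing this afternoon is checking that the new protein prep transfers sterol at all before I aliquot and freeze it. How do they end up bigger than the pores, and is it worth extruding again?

Those liposomes are fine, and there's no need to extrude again. Around 120 nm is normal for DOPC through a 100 nm filter, and a single peak with a PDI below 0.1, matching last month's batch, is just what you want.

They can be bigger than the pores because fluid vesicles deform, squeezing through as elongated shapes and rounding up on the other side. DLS also reports an intensity-weighted size, and larger vesicles scatter much more light, which pulls the average upwards. After 21 passes the size has levelled off, so more would change very little.

Go ahead with the transfer test, with a no-protein trace alongside, since TopFluor-cholesterol moves a little by itself. If the new prep is clearly faster than that background, aliquot and freeze it.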